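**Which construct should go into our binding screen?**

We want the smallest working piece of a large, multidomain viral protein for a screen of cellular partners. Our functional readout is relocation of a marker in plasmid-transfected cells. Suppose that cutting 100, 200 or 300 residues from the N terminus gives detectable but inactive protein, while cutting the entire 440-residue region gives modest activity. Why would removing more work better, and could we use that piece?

Verify the longest deletion before adopting it: assay two independent clones beside wild type, empty vector and an inactive shorter truncation, with an immunoblot. Function can partly return as a deletion lengthens, although the evidence rests on one herpesvirus construct. The cause is unknown. Shorter cuts might disturb folding or expose an inhibitory domain, or recovery might be peculiar to the construct. Their failure cannot prove that the region is needed. If your remainder reproducibly beats empty vector, call the region dispensable in this assay, report the percentage of wild type and use that piece as your starting point.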